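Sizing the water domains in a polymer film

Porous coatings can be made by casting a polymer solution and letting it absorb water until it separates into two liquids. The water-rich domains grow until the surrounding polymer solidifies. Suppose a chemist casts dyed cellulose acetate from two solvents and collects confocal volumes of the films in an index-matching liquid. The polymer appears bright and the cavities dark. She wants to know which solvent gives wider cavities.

A quick distance transform could rank the solvents wrongly. Growing cavities may trap polymer droplets, perhaps with only one solvent, and even perfectly segmented droplets act as walls. A central droplet of diameter d reduces the inscribed diameter of a spherical cavity from D to (D − d)/2.

Therefore, identify polymer islands completely surrounded by cavity in three dimensions, convert them to cavity in a duplicate mask, and repeat the transform for both films. This remedy is reasoned rather than established, so confirm it by measuring cavities manually, straight across any droplets.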